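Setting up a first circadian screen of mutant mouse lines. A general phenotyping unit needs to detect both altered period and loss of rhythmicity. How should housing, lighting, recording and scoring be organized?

I would house mice singly with running wheels in ventilated, light-tight cabinets, recording 10 to 14 days in a 12:12 light cycle and then four weeks in constant darkness, since weak rhythms can take weeks to disappear. Start with 8 to 12 mice per genotype, aged two to four months, with both sexes and littermate controls mixed across shelves. Add infrared motion sensors if possible, so poor runners are not mistaken for clock mutants.

Use roughly 100 to 200 lux at cage level, keep temperature steady, and log both in every cabinet. Check for leaks with dark-adapted eyes and cover equipment LEDs. Do daily welfare checks at irregular times with an infrared viewer, log cage changes, and use nesting material that cannot jam wheels.

Record in one-minute bins. Omit the first two or three days of darkness, then estimate period by both onset regression and a chi-square or Lomb-Scargle periodogram. Report rhythm amplitude, total activity and onset relative to lights-off as well.

Define arrhythmicity beforehand as no significant circadian peak despite adequate activity, confirmed by blinded actogram review, and assign those animals no period. Score early and late darkness separately, extending to five or six weeks if rhythms are fading. Compare lines on the same assay and window, because some weak clocks lose wheel rhythms yet keep a faint home-cage rhythm. That may vary by line and lab, so confirm hits in a fresh cohort, including motion recording without wheels for arrhythmic lines.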